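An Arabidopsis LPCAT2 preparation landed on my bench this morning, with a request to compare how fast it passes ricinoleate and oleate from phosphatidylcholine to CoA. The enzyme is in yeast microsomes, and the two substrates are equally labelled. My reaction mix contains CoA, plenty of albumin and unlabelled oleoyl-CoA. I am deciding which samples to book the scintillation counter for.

I need samples from both extraction phases. Yeast destroys ricinoleoyl-CoA roughly fivefold faster than oleoyl-CoA, and my albumin will preserve little except the oleoyl ester. Even with unlabelled acyl-CoA present, released ricinoleate will finish almost entirely as free acid, so acyl-CoA alone would give the preference backwards. For each group, I will total the TLC-separated free acid and the aqueous plus protein-bound acyl-CoA, deduct the empty-vector total, and divide by specific radioactivity. To exclude phospholipases, I will scavenge CoA with DTNB in excess over thiols and check that both products nearly disappear.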